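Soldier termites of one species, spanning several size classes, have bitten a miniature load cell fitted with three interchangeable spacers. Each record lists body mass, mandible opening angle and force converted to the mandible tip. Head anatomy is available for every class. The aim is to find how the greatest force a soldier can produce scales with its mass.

Let peak force be a·m^b at mass m. A bite at angle θ delivers a fraction f(θ, m), so

log F = log a + b log m + log f.

Hence b equals the observed slope minus the slope of log f on log m. If smaller soldiers have wider optima, they can have higher f despite gaping more, and one shared curve can reverse the correction's sign. Therefore fit the anatomical force-angle curve with a separate optimum per class, normalise each to its maximum, divide forces by the resulting f, and refit. The shift's direction must come from these data.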